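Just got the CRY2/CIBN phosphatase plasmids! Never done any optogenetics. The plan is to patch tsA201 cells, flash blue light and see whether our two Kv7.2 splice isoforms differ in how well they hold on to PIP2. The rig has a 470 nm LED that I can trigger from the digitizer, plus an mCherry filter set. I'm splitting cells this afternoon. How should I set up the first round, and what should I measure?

Use the first round to establish that light suppresses the current. Plate today and transfect tomorrow with one isoform, the CRY2 phosphatase and membrane-anchored CIBN, starting around 0.5 µg each per 35 mm dish. Record 24 to 48 hours later. Include dishes lacking CIBN, or with a dead phosphatase, as controls. If currents are tiny, add Kv7.3 for both isoforms.

Wrap the dishes in foil and put a red filter in the transmitted light path, because white light can deplete PIP2 before you start. Find cells with brief mCherry exposures and avoid GFP excitation.

Use perforated patch if you can, or include 3 to 5 mM MgATP to support PIP2 resynthesis. Hold at -20 mV and step to -60 mV for 500 ms every two seconds. After a stable minute, give a one-second flash, lengthening it if needed. Expect suppression within tens of seconds and recovery over several minutes. Finish with 10 µM XE991 to define zero current.

Measure basal current density at +40 mV, fractional inhibition and the half-times of decline and recovery. The isoform with lower apparent affinity will usually fall faster and further, and recover later. If both shut down completely, use dimmer or shorter flashes. Alternate isoforms on the same day and match mCherry brightness, since phosphatase expression also sets the rate.

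Slow decline might also reflect slow PIP2 exchange, especially if recovery is slow too. Before ranking affinities, run a later round with and without PIP5 kinase to raise PIP2. The isoform whose current density rises proportionally more probably needs more PIP2.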